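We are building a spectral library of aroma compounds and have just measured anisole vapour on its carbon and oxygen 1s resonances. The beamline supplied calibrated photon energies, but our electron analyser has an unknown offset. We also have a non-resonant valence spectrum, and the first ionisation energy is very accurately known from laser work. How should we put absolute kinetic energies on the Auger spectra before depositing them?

Use the laser value to calibrate the non-resonant spectrum. For the resonant data, your best reference is whichever valence band best keeps its shape. Core excitation sets the nuclei moving and can make the first origin unrecognisable, however accurately its energy is known. Matching leading edges is unreliable too, since the edge also changes.

Bring the spectra to the same resolution and superimpose every isolated participator (one-hole) band on its non-resonant version, adjusting only height and position. Do this at each photon energy, and select the least altered band with a clear peak.

Give that peak the binding energy of the same feature in the non-resonant spectrum, BE_ref. With its measured position KE_ref, shift each whole axis by Δ = (hν − BE_ref) − KE_ref.

Make the selection separately for each edge, because an orbital with little density on oxygen may give too weak a band there. If nothing is stable, use a calibrant gas at identical analyser settings. Quote an uncertainty covering BE_ref and any remaining shape change.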